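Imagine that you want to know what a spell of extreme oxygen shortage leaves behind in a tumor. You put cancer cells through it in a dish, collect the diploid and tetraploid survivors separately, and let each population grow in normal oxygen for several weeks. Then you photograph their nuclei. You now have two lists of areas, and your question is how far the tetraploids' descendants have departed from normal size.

Most of you would divide by the diploids. But remember, they went without oxygen too, and sorting does not undo that. Their nuclei can swell over successive passages, giving you a ratio near one even though both populations have changed. So carry never-hypoxic diploids for equally many passages, and take log2 of each area divided by their median. They should hold steady. We have little evidence on how widely this drift occurs, so measure every population at the start, along the way, and when you use it, and confirm its DNA content.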